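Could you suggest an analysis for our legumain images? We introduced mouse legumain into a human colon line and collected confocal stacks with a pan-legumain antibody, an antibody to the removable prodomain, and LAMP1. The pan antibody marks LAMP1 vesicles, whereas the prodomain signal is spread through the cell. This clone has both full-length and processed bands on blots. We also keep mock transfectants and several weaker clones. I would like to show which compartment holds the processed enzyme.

Start by finding out whether that pattern occurs without processing. Intact legumain with its prodomain epitope obscured inside vesicles would look the same, and a denatured lysate cannot exclude that.

1. Screen your mocks and weaker clones on reducing blots for one with precursor but no detectable processed band. Everything else depends on this control.
2. Stain it alongside your main clone with identical settings, in at least three independent cultures.
3. For both antibodies, calculate the cytoplasmic coefficient of variation (100 × SD / mean) in summed stacks without nuclei, plus the 3D Pearson correlation with LAMP1.
4. Compare the gap between antibodies across lines. If the control retains it, or no line qualifies, describe the vesicles as holding processed enzyme, masked precursor, or both.
5. If the gap accompanies processing only, confirm the assignment by blotting purified vesicles.

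The evidence for masking is indirect and comes from a different protein. Test other explanations by staining knockout cells and checking that both antibodies recognize mouse and human legumain.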